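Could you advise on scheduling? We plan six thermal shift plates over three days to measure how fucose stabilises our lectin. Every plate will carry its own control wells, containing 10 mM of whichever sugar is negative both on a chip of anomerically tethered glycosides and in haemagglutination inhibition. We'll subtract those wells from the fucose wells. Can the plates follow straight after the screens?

Most people would ask about drift between days, but subtracting within each plate handles that.

What catches my eye is that the whole schedule hangs on a confirmation that may not be independent. If one quirk can fool two methods, they will concur whether or not they are right. Geneticists see this when an antibody meant to verify a fluorescent reporter binds the reporter itself, guaranteeing a match.

Your equivalent would be a second pocket that buries the anomeric hydroxyl. Tethered sugar can't enter it, and free sugar enters without dislodging red cells. Your control could then stabilise the protein, shrinking the apparent fucose effect on all six plates.

A sugar that looks inert in both screens can match fucose in affinity, so book calorimetry between the screens and the plates. Titrate fucose and several free candidates at 20–50 mM into about 50 µM lectin, correct for dilution heats, and repeat flat runs at a different temperature. Start the plates once you have a control for which [sugar]/(Kd + [sugar]) is negligible at 10 mM.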